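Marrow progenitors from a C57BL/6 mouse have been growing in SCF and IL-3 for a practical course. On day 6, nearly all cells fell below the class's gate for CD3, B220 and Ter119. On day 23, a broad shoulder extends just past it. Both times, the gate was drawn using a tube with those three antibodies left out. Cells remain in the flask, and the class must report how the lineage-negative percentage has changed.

**Question 1. Does the shoulder demonstrate lymphoid or erythroid differentiation?**

No. By day 23 the flask is probably rich in mast cells, which stain weakly with antibodies of any specificity. A tube missing the antibodies cannot reproduce this, so the apparent fall may be largely false.

**Question 2. What should the class do instead?**

They should restain with FcεRIα, CD11b and Gr-1 added, and include a fully stained control in which isotype antibodies replace the lineage antibodies at equal concentration and with the same fluorochrome. Every tube gets Fc block and heparin first, except one spare isotype tube that gets Fc block alone. Heparin is titrated to the lowest dose that suppresses background while sparing true staining. The new line goes above the treated isotype smear, at around its 99.5th percentile.

**Question 3. How can they trust the new figure?**

The settings are not validated, so they should confirm that the isotype smear is mostly FcεRIα-positive, that heparin shrinks it, and that fresh marrow positives still register. They then report lineage-negative cells with and without FcεRIα separately.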